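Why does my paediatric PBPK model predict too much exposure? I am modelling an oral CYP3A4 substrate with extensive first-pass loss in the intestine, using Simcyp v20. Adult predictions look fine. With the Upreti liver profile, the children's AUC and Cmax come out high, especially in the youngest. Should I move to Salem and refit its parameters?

Open the intestinal CYP3A4 settings before refitting anything. Upreti was derived from intravenous data, and v20 loads it without intestinal ontogeny. Salem loads with a gut curve that rises towards adult levels. For a drug like yours, insufficient gut activity can inflate AUC by something like twofold, and refitting the liver may just conceal that.

Treat the intestine as its own factor. Compare Salem and Upreti with the maturing gut curve entered in both, then with a flat curve in both, and finally with Upreti's parameters copied into the gut in both. Leave CYP3A5 ontogeny alone. Inspect the exported abundances, Fg and clearance, remembering that extra enzyme in either organ should reduce AUC.

Score AUC, Cmax and trough using FE = predicted/observed. You want 10^mean(|log10 FE|) no higher than 2, ideally within 1.25, and a flat regression of FE on age. A liver winner that depends on the gut curve means your data cannot settle liver maturation.

Upreti in both organs may remove much of your excess. Reports are mixed, though, so verify it yourself, particularly for troughs, which may come out low.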